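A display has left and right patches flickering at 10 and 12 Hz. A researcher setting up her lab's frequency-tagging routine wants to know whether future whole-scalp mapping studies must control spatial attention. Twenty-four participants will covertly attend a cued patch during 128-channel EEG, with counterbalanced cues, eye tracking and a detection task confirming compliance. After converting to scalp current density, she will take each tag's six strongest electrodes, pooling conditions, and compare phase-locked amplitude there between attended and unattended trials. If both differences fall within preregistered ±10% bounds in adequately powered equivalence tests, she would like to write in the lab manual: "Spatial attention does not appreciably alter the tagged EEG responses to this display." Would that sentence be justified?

For that sentence to hold, attention must really have shifted, the test must be able to exclude a meaningful effect, and the responses you test must represent those your future studies will map.

Your counterbalancing, eye tracking and detection task cover the first requirement, and powered equivalence tests cover the second. Choosing electrodes from the same data could be a concern, but pooling balanced conditions favors neither one. A pass would therefore be good evidence that phase-locked amplitude changes by less than 10% at those sites.

That leaves whether six electrodes can speak for the other 122. They are chosen for the size of their response, which does not establish their sensitivity to attention. Flicker drives several visual areas, and the strongest signal may come largely from early visual cortex, where attentional modulation can be modest. Weaker responses over lateral occipital or parietal cortex could change by a much larger proportion.

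Would such a change reach your six electrodes anyway? You cannot count on it, because scalp current density suppresses broadly spread activity and makes each electrode more local. Even with some mixing, a source supplying a tenth of the amplitude at the peak could grow by half and move your measure by only about 5%. Both tests could then pass while the map changed appreciably elsewhere. That may not happen, but your analysis cannot exclude it, and it is exactly what would matter in a mapping study.

So the sentence would not be justified. If both tests pass, write instead: "For this display, spatial attention changed mean phase-locked current density amplitude by less than 10% at each tag's six strongest electrodes. Equivalence elsewhere has not been established, so whole-scalp mapping studies should continue to control spatial attention."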